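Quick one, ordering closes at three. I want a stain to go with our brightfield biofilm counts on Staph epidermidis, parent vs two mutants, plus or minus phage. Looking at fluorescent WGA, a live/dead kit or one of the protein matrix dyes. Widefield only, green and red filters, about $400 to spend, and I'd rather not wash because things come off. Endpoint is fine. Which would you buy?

I'd buy WGA conjugated to Alexa Fluor 488, or an equivalent green dye. It binds PNAG (also called PIA), the main matrix polysaccharide in ica-positive S. epidermidis, so it adds information that brightfield lacks and is usually bright enough to use without washing. One vial should fit your budget, though check the price with shipping.

The other two are better in particular cases:

- Choose live/dead if your main question is whether the material left after phage is intact cells or debris. It works unwashed, but propidium iodide also stains extracellular DNA, so red overstates killing.
- Choose the protein dye, such as SYPRO Ruby biofilm stain, if your parent is ica-negative and builds a protein matrix, as ATCC 12228 derivatives may. Otherwise I'd skip it, because medium and lysed cells add background. RP62A and 1457 both make PNAG.

If there's money left, add propidium iodide on its own. It is cheap, uses your red channel, and shows dead cells and released DNA alongside the WGA.

Take your brightfield images first. Then add a 10× dye mix slowly down the well wall, to about 5 µg/mL WGA and 2 to 5 µg/mL propidium iodide final. Leave it for 20 to 30 minutes in the dark and image with the same exposure for every strain. If the background is high, try 1 to 2 µg/mL WGA. TSB fluoresces in green, so include an unstained culture and a well of medium plus dye. Black, clear-bottomed plates help if you have them.

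WGA also binds cell wall sugars, so green signal alone doesn't prove PNAG, especially after lysis. An ica-negative strain with and without phage gives you that baseline. Check its brightfield images too, since lysis can make matrix-deficient cells clump and inflate mutant counts. That may not happen in Staph, but if it does, score clumps with only baseline WGA signal separately from PNAG biofilm. Freeze the WGA stock in small aliquots at 1 mg/mL and it will cover many plates.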